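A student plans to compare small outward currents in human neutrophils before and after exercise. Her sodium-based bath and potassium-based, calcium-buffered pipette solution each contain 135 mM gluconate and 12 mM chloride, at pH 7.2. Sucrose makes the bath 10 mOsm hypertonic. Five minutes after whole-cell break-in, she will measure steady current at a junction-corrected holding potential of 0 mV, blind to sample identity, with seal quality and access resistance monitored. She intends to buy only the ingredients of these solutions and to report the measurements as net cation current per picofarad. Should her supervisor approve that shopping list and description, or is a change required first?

The description holds only if anions contribute essentially nothing, and she is buying no blockers to ensure that. Neutrophils have chloride conductances, including a swelling-activated one, and gluconate cannot be assumed to be completely impermeant. The hypertonic bath should discourage swelling, but the stronger protection is that chloride and gluconate are each matched across the membrane. Both reverse at about 0 mV, exactly where she measures after junction correction. Even if exercise opens more anion channels, they should carry almost no net current, and five minutes should be enough to equilibrate small ions in so small a cell with good access.

Proton channels are the next candidate, since neutrophils have plenty. With pH 7.2 on both sides, protons also reverse near 0 mV, and the channels should be mostly closed there in resting cells. Any residual flux from local acidification would still be cation current, so she needs no zinc to justify her wording.

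NADPH oxidase could break that wording because it moves electrons, producing an inward current that might change with activation. However, sustained electron current needs a supply of NADPH. None is listed in her pipette solution, the cell's own should largely have washed out by then, and she applies no stimulant. I expect that contribution to be small.

Seal leak matters for small currents, but it too should reverse near zero, and she is monitoring the seals. What retains a substantial driving force is potassium moving out and sodium moving in, along with any calcium entry. Calling their sum net cation current is accurate and makes no claim about a particular channel.

I am fairly confident that no change is required. Her supervisor should approve both the shopping list and the description.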